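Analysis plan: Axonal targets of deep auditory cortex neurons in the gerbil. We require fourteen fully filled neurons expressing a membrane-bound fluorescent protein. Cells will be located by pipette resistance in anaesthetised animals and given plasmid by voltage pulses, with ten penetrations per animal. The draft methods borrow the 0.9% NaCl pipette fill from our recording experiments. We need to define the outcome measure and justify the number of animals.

The NaCl fill is the detail that puts this project at risk. In mouse cortex, saline can yield ordinary contacts with essentially no plasmid labelling. We will therefore substitute potassium gluconate internal solution, at pH 7.3 and 290 mOsm, and measure success as labelled neurons per penetration. Counting contacts would conceal a failure.

Each approach will end at an 8–10% resistance rise. A contact qualifies for electroporation only if it spikes, either during 1–2 minutes of recording or in response to 2–5 ms injections of 10–200 nA. Rejected penetrations remain in the denominator.

The number of animals equals cells needed ÷ (penetrations per animal × yield per penetration × usable fraction). Assuming a yield of 0.16 and a usable fraction of 0.7, we need 14 ÷ (10 × 0.16 × 0.7), or thirteen gerbils, plus three pilots.

The mouse evidence is thin and may not transfer to gerbils. We will perfuse the pilots after 4–7 days, match cells to logged sites, and revise both assumptions before continuing.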